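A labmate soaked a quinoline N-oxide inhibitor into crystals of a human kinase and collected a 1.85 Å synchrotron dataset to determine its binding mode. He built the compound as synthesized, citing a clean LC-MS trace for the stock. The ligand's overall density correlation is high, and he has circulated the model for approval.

Approval should wait until he locates the oxygen. It can move from nitrogen to carbon, apparently in the beam, and neither clean stock nor high correlation excludes that. How often this happens is unknown. He should calculate a simulated-annealing omit map without the ligand or site waters, confirm the ring's orientation, and see which atom carries the oxygen. Checking only for oxygen loss would miss a 2-quinolone. If migration looks plausible, he should refine both isomers identically and deposit the supported one, also naming the compound soaked.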